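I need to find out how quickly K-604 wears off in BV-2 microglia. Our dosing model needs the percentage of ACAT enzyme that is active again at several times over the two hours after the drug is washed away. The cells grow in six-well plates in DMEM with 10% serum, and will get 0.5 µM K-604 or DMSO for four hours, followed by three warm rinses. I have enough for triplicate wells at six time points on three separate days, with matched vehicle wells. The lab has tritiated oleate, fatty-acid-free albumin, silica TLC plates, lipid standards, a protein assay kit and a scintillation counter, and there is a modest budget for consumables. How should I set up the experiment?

The model needs active enzyme, and product formation reports that only if both groups have equal substrate. Will they, after four hours of blockade? Unesterified cholesterol may collect near ACAT, letting partly inhibited cells match or exceed vehicle in an oleate pulse. Dividing by protein or total cholesterol would not correct a local pool.

I will therefore buy labelled oleoyl-CoA and assay CHAPS-solubilized cells in phosphatidylcholine and taurocholate micelles with a fixed excess of cholesterol. One might expect a reversible inhibitor to be lost on dilution. K-604 inhibition does persist through this preparation, but that is an empirical fact about the compound which theory would not supply. I will confirm it by checking for dose-dependent inhibition in cells harvested without washout.

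On each day, I will lyse triplicates before rinsing and 15, 30, 60, 90 and 120 minutes afterwards. Reactions will run for ten minutes at 37 °C, followed by extraction and TLC. Blank-corrected ester counts per milligram, relative to time-matched vehicle, will enter the model.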